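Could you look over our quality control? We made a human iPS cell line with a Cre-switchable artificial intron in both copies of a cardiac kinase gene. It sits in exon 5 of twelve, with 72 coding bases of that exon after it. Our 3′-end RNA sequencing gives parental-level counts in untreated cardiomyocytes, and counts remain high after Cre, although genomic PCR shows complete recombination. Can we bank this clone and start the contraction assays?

Hold off, because those 72 bases are a problem. The cassette's donor survives Cre and can splice straight to exon 6, discarding them along with the cassette's stops. You would lose just 24 amino acids and might keep a working kinase. At an affected locus, some transcripts do this before Cre and essentially all afterwards, yet 3′ counting scores them as intact. Experience with artificial introns is mixed, and nobody knows how common this is, so test your clone.

1. In parental, untreated and Cre-treated cells, run qPCR across the junction of those 72 bases with exon 6, and across a distant junction. Express both as 100 × 2^(−ΔΔCt) percent of parental. A lower local value supports skipping.
2. Amplify cDNA from exon 4 to exons 6 and 7. Sequence every band, especially any that is 72 bases short.
3. Blot for the kinase, remembering that a shortened form may run near full length.

If you find skipping, move the insertion so that the downstream portion's length is not divisible by three and its loss creates an early stop.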